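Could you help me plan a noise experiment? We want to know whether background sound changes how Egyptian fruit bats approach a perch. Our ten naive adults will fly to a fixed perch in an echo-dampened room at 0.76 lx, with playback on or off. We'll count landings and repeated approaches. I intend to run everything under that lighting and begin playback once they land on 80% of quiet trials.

Train your bats at 28 lx first, and bring them down to 0.76 lx only after they know the task. Despite their sonar and nocturnal habits, beginners at your test level fail to reach 80% even with about 100 attempts, so your plan would stall before playback began.

With the speakers off, work at 28 lx until each animal lands on at least 80% of trials on two successive days. Continue for roughly 90 lit trials, as it remains unclear whether switching sooner succeeds. Then retrain to the same criterion at 0.76 lx, still in quiet. They will regain it quickly.

Keep the perch in exactly the same place, especially while installing speakers. The bats rely on its remembered position, and moving it 15 cm in dim light drops success to around half, which you could mistake for a noise effect.

Even in quiet, expect about one miss in five and more repeated approaches than under the lights. Use the retrained bats' quiet, dim trials as your control, and start playback for each bat once it has requalified.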